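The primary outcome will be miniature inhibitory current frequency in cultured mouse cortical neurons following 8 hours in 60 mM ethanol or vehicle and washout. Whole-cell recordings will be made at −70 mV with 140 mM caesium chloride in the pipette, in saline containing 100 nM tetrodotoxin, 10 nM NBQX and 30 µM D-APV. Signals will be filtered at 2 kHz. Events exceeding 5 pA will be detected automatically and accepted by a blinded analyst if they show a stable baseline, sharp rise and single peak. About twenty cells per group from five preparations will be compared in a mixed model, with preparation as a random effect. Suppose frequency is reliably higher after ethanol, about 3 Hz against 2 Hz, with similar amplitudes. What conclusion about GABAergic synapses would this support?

If a conclusion of increased GABA release proved wrong despite clean recordings, blinding and a sound model, the likeliest fault would lie in the identity of the events. With 140 mM caesium chloride inside, chloride reverses near 0 mV, so both GABA-A and AMPA currents are inward at −70 mV. Their separation depends on the antagonist.

The stated NBQX concentration is 10 nM, a thousandth of the usual 10 µM. Half-block of AMPA receptors requires roughly 100 nM, so most of the AMPA current would survive. A typical 15 to 20 pA excitatory miniature would remain well above the 5 pA threshold, with the stable baseline, sharp rise and single peak needed for acceptance. AMPA events decay faster than GABA events, but decay is not a selection criterion, and D-APV blocks only NMDA receptors.

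This contamination is large enough to matter. Excitatory miniatures in cortical cultures commonly occur at roughly one to several hertz, while the whole difference is 1 Hz. Adaptation to ethanol could plausibly change either population, and similar pooled amplitudes would not reveal which.

Residual spiking is a much smaller concern. Although 100 nM tetrodotoxin is below the customary dose, it is roughly ten times the half-blocking concentration for these sodium channels and should suppress action potentials.

As written, the result supports an increased frequency of mixed miniature synaptic currents and no specific conclusion about GABAergic synapses. The NBQX concentration should first be checked for a unit error. If it really was 10 nM, recordings need repeating with 10 µM, confirming that gabazine abolishes the remaining events. Sorting existing events by decay would give only a provisional answer. An increase that persisted after proper isolation would suggest more spontaneous GABA release or more functional GABAergic synapses, without distinguishing between them.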